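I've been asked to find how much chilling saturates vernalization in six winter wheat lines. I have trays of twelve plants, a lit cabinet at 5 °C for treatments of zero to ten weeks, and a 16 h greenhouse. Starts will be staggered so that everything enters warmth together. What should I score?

Seasonal drift in the greenhouse won't confound the treatments, since they all move in on one day.

Final leaf number is the obvious choice, though it reports flowering indirectly, and an indirect measure misleads if something else can limit it. That happens in timothy, where even plants that never flower can have few leaves, possibly because growth stalls or goes into side tillers. Flat counts there can hide a strong cold response.

But these lines are winter wheat. The main shoot keeps initiating leaves until its apex turns reproductive, so earlier commitment means fewer leaves, and the test is well established.

I'll tag each main shoot, count through to the flag leaf, and plot final number against weeks of cold. Saturation is where the decline levels off.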